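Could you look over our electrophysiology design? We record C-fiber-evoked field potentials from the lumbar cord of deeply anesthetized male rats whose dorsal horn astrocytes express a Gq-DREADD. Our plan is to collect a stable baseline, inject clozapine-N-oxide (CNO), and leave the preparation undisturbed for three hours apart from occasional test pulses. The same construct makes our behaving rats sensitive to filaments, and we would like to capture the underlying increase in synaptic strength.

Add Aβ stimulation at the time of dosing. Your behaving rats supply that input by moving and touching things, whereas your preparation supplies very little. It appears to determine the sign of the change, so CNO alone will probably depress the potentials for hours.

1. Find a sciatic stimulus intensity that recruits only Aβ fibers in your preparation, checking for the absence of slower components.
2. After baseline, give 3 mg/kg CNO systemically and pair it with five minutes of stimulation at 50 Hz, using 0.1 ms pulses.
3. Include CNO-only, stimulation-only and control-vector groups, keeping anesthesia constant and paw contact minimal.
4. Express responses as a percentage of each rat's baseline and compare the groups over three hours.

Expect potentiation with pairing and depression with CNO alone. Stimulation by itself must leave responses unchanged; otherwise, recheck its intensity. A depressed response does not mean the astrocytes were silent or the animal would show analgesia. Keep dosing your behavioral cohorts awake, because anesthesia during those early minutes can eliminate hypersensitivity measured after recovery.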